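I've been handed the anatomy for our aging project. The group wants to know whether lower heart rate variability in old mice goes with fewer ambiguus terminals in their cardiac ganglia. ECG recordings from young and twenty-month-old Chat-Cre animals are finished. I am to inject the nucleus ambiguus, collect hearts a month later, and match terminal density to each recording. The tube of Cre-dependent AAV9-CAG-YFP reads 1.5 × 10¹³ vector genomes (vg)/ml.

Each ECG is only useful here if that mouse reaches perfusion. My instinct is to load the virus neat, since the reporter has so far to travel. But AAV in this part of the medulla has been reported to make mice suddenly ill after two or three weeks. I could finish every surgery before seeing trouble, and then be correlating data from only the hardiest old animals.

So I'll add one part virus to nine parts cold sterile PBS, making 1.5 × 10¹² vg/ml. Three 50 nl deposits, spaced about 300 µm along the right nucleus, come to roughly 2.3 × 10⁸ vg.

Will I see anything? That range can label cardiac axons in antibody-stained sections, so I'll stain for YFP and PGP9.5 and suppress background with 0.1% Sudan Black. If fibers look dim, I'll work on the staining first.

The evidence on tolerance is informal, and I can't assume it covers old mice. I'll take a few of each age through the whole month first, with humane endpoints written down and daily checks of weight, breathing and activity. If they falter late, I'll go lower.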